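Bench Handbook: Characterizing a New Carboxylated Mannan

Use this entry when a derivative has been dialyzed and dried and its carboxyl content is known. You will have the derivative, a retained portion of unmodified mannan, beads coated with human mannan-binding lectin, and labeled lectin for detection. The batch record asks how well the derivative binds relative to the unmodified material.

1. Prepare buffers containing 5, 30 and 100 mM CaCl₂. The customary 5 mM can make derivatives look unduly weak, even with calcium in huge excess over carboxylate.
2. Titrate both materials in each, including matching washes and detection, because binding needs calcium throughout.
3. Subtract blanks and divide derivative by unmodified concentration at equal signal. Avoid saturation, which hides differences.
4. Find where this ratio stops falling, adding levels if required. Expect partial recovery at best, so the remainder marks what calcium cannot restore.
5. Record all levels, because no general correction factor is established.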